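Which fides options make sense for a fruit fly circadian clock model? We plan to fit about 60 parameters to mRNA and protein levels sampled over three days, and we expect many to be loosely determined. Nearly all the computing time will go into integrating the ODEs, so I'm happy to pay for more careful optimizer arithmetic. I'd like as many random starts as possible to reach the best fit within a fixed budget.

Choose the two-dimensional subproblem solver, even though you can afford the exact one. With Gauss-Newton or SR1 in fides, exact solving usually buys fewer successful starts per gradient evaluation on biochemical models like yours. Under Gauss-Newton, expect the two-dimensional option to lead on about three models out of four.

Here is what it does with gradient g, approximate Hessian B and trust radius Δ.

1. It measures how far each parameter is from the bound it would approach along −g, and stores those distances in v.

2. It forms D = diag(√v), ĝ = Dg and H = DBD + diag(|g|).

3. It calculates the Newton direction −H⁺ĝ using the pseudoinverse. When H is indefinite, it takes the eigenvector with the most negative eigenvalue instead.

4. It builds an orthonormal basis Q from that direction and ĝ.

5. It finds the q with ‖q‖ ≤ Δ that minimizes ĝᵀQq + ½qᵀQᵀHQq, and proposes the step DQq.

Give every parameter finite, biologically sensible limits. Overly tight ones can cut off the best fit, but dropping them consistently hurts Gauss-Newton's efficiency. Let steps reflect off them repeatedly, because a one-reflection cap costs some models around 40%.

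For B, begin with Gauss-Newton, update BFGS in the background, and change over for good once the radius has stayed the same for 50 consecutive iterations. This averages roughly 1.5 times the efficiency of Gauss-Newton alone, although a new model may gain less or even lose nearly half.

The solver ranking isn't guaranteed for that hybrid, and findings vary from lab to lab anyway. Using your final settings, launch both solvers from the same 100 or so points. Tally runs within two negative log-likelihood units of the overall best, adding points if few qualify, and compare the tallies both raw and per gradient evaluation. Without a clear win for exact solving, commit your budget to the two-dimensional solver.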